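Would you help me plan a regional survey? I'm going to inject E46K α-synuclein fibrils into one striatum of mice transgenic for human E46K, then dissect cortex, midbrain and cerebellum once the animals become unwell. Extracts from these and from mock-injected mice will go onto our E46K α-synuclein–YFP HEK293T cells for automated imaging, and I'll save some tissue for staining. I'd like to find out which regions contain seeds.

Seeds from E46K mouse brain inoculated with E46K fibrils register on a full-length E46K,A53T reporter but, for unknown reasons, not on E46K alone. Your current cells would make affected regions look empty. Take a region with aggregates confirmed by staining, plus its mock-injected counterpart, and test both on those two lines and on wild-type and A53T cells, comparing each line with its own mock background. Repeat that check for any new inoculum or host, since the double mutant misses some seeds. For this survey, map the regions with E46K,A53T.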